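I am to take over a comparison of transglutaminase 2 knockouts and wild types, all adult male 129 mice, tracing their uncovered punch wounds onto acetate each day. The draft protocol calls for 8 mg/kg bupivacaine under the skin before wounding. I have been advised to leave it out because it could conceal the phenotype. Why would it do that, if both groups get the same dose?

An equal dose need not have an equal effect. In these mice, bupivacaine at the wound slows closure for about five days and can pull the genotypes' curves together, although the final closure day stays the same. Suppressed cytokine production by inflammatory cells is one possible cause, as are local toxicity and altered nerve signalling. Omitting the drug works whichever is responsible. Tracing offers no escape, because the wound itself has changed.

So I will inject sterile 0.9% saline, wound age-matched groups together under general anaesthesia, and agree identical pain relief and monitoring with our vet. Working from coded tracings, I will divide each area by its day 0 value and compare area under the curve for days 0–5 separately from the whole course.

Labs get differing results with this drug, so I will also randomise concurrent wild types to bupivacaine or saline. I expect larger early wounds with the drug, which would flag a masking risk here. Even if those curves match, my genotype conclusion will come from the saline animals.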